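Whose diseases are you counting when you tally the plant pathogens in a pot of grass? Soil DNA surveys pool fungi that attack any plant. A treatment can appear to change the threat to the grass through one fungus that probably lives on overlooked moss. Weeding leaves the moss behind, so the tally has to be split by fungus and host.

Whenever a category is wider than the thing we care about, it overcounts that thing, and its ups and downs may belong to another member.

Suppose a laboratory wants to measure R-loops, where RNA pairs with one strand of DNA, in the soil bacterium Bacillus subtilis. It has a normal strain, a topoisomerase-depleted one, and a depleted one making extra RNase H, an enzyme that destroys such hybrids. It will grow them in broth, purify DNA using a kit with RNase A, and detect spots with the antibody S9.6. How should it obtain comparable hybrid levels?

The wide category here is everything S9.6 binds. The moss fungus is double-stranded RNA, and the incomplete weeding is RNase A, which mainly clears single strands. Any RNA left would be mistaken for extra R-loops.

In E. coli, that leftover signal can be greatest in an R-loop-prone mutant and lessen with extra RNase HI, so rescue inside the cell cannot authenticate it. Bacillus may behave similarly, and an undigested comparison spot should show how much RNA matters. The laboratory should treat two 300 ng portions of every sample with 2 units of RNase III, which cuts double-stranded RNA, adding purified RNase H to one. After three hours at 37°C and a cleanup, only the signal lost to that added enzyme should be called hybrid.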